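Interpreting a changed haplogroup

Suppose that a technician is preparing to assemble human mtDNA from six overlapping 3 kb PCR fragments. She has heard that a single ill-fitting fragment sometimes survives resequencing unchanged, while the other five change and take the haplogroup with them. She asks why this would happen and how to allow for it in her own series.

It happens because the first assembly was a laboratory mosaic. The ill-fitting fragment matched the stock DNA, while the five that set the haplogroup came from different DNA. Confusion with another sample in the series is the likely source, though this is unproven. Since a correct fragment reproduces regardless of its neighbors, repeating it cannot vouch for them. She should retest both that fragment and a lineage-informative segment of the majority from stock, and resequence the entire genome whenever the new reads contradict the majority.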